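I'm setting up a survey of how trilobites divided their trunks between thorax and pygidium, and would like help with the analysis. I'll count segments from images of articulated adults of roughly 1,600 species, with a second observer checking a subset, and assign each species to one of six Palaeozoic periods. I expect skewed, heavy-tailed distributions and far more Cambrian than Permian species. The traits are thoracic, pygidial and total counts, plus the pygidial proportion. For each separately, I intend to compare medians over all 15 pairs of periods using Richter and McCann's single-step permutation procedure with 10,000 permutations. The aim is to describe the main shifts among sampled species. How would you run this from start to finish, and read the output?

A growing trilobite added segments at the rear and released them from pygidium to thorax over successive moults. By adulthood its thoracic count was stable, and articulated burial preserved that allocation. Faint pygidial boundaries could cause undercounting, but errors of about one segment should not obscure shifts of several, given a consistent counting rule.

Single-step correction could miss differences that a step-down procedure would detect, particularly because the sparse Permian sample may raise the shared threshold. However, the extra discoveries would be those near that threshold. With roughly 1,600 species, the main shifts should survive, so this is an acceptable cost.

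The analysis should begin with one row per species, resolving synonyms, checking observer agreement and calculating each total and pygidial proportion. Each period's distribution is then plotted with its sample size, median and interquartile range. For each trait, calculate the 15 absolute median differences. In each of 10,000 rounds, shuffle labels separately within each pair, preserving sample sizes, and retain the largest absolute difference across pairs. Each adjusted p-value is the number of maxima at least as large as the observed difference, plus one, divided by 10,001. Ties must count, since segment numbers are discrete.

The planned procedure suits the aim. Report signed differences with bootstrap intervals and adjusted p-values, noting that error control applies within each trait. Read significant differences alongside the plots as shifts among sampled species, and nonsignificant ones as unresolved. A rising pygidial proportion with a steady total indicates reallocation, whereas rising pygidial and total counts indicate added segments.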